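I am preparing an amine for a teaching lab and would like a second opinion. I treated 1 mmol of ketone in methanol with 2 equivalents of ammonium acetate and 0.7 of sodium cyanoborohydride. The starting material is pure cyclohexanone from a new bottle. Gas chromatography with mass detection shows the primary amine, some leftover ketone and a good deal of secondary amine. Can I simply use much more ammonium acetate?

Yes, you can. Extra reagent calls for caution when labeling ketones in natural organic matter, where raising ammonium and hydride together can reduce nitrogen incorporation for reasons still unknown. In those mixtures, weak labeling could mean either too much or too little, and you need doses on both sides to decide.

You have one pure, simple ketone with well-established chemistry, and you can see where it goes. The secondary amine forms because your product competes with ammonia for the remaining ketone. Excess ammonium acetate shifts that competition toward the primary amine.

Use the usual 10 equivalents, which is about 770 mg for 1 mmol, with about 1 equivalent of cyanoborohydride, or 63 mg. Stir in methanol at room temperature and follow the ketone by gas chromatography until it is consumed. Quench in a fume hood, because acid can release hydrogen cyanide. Then make the mixture basic, extract the amine, and collect the aqueous layer as cyanide waste. There is no need for a search for an intermediate optimum here.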